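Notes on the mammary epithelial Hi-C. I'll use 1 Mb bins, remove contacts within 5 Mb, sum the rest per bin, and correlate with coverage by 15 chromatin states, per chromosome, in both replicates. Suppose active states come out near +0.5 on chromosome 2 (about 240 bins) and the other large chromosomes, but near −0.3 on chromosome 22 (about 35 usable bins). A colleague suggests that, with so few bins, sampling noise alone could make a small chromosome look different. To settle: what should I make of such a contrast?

Treat the contrast as probably real, since sampling noise alone is unlikely to open a gap this wide. The negative sign on chromosome 22 is less secure than the difference.

On Fisher's z scale, +0.5 and −0.3 become +0.55 and −0.31, a gap of 0.86. The standard errors are about 0.065 for 240 bins and 0.18 for 35, giving 0.19 for the difference. The gap is therefore about 4.5 standard errors. Neighbouring bins are not independent, but even if I count only a half to a third of them, it remains roughly 2.4 to 3 standard errors. Having few bins could readily turn a true +0.5 into +0.3, but would rarely take it to −0.3. Agreement between replicates would also exclude library noise, although they share the same bins.

The 95% interval for chromosome 22 is roughly −0.6 to just above zero, even assuming independence. I will report that the positive association on large chromosomes is absent, and possibly reversed, on chromosome 22, giving bin counts and intervals alongside.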